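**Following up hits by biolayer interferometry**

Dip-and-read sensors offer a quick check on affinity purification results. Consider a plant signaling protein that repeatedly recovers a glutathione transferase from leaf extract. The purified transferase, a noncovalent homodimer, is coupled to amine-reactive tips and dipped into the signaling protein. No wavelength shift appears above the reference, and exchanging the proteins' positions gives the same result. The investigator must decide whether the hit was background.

Both arrangements presented assembled transferase, so neither tested its buried interface, which free subunits in extract could expose. Load tips lightly, so that most dimers attach through one subunit, and note the loading shift. Dip for 30–60 seconds in 10 mM glycine, starting at pH 3 and approaching pH 2 if necessary. Back in buffer, half the loading shift should remain. Only then repeat the bait series, including an unrelated acid-treated protein as a control, because this approach has little precedent. Retain the hit if binding is specific and rises with concentration. Without halving, a negative settles nothing.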